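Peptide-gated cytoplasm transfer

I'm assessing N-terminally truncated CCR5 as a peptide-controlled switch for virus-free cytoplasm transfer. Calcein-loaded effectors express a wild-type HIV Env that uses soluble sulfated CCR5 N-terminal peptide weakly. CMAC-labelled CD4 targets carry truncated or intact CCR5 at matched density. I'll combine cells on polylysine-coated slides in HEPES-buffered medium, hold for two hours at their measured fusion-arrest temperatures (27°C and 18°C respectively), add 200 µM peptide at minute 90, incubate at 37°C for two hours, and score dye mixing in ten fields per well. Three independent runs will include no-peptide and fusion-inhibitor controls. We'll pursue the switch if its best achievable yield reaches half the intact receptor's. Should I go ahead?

The unequal holding temperatures deserve a look first. Each is a measured arrest temperature, so both sets of cells should reach the warm-up without much premature fusion. Calcein can leak over four hours, but free dye enters targets poorly, and your inhibitor control should expose transfer unrelated to fusion. Matched receptor density removes another easy explanation for a difference.

What concerns me more is what happens to Env before the peptide arrives. On intact targets, it binds CD4 at 18°C with a complete coreceptor available. On truncated targets, it spends 90 minutes engaging CD4 at 27°C with a coreceptor it can barely use. CD4-triggered Env has a limited lifetime and can shed gp120 or refold unproductively, generally faster when warmer. An arrest temperature tells you that fusion has not happened, but not that Env remains capable of it. Since this Env uses the peptide weakly, even 200 µM may capture the surviving intermediates slowly, and it cannot revive those already lost.

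The hold could also help by accumulating Env–CD4 complexes, and fresh Env may replace some losses at 37°C. I cannot tell which effect wins, and neither can your controls, because both should give little fusion either way. A yield below half could therefore reflect the schedule, whereas your decision concerns the best the switch can achieve.

I would go ahead with one change: compare your schedule with peptide present from first contact, both with the hold and with direct incubation at 37°C. Run intact targets and your existing controls alongside, then apply the halfway threshold to each receptor's best yield. If only early addition works, the switch may still be useful, though cells could not be left primed for long. I am unsure how large the loss during the wait will be, but fairly confident that the present schedule alone risks a false rejection.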